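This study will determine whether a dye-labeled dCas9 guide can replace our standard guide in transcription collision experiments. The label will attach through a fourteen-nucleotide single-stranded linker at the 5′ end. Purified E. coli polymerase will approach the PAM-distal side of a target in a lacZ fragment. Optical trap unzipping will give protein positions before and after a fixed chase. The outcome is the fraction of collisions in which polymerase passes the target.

We expect the linker to increase read-through, probably because unpaired 5′ RNA helps the hybrid peel. Equal binding will therefore not establish equivalence. Since evidence is sparse, we will measure the penalty using standard, linker-only and labeled guides. A six-nucleotide inverted repeat, which bridges the bubble by pairing with the displaced strand, will be the strengthened control.

GreB will be constant. A pilot will set sample size, with about 390 collisions per guide needed to separate 40% from 50%.

Each chamber supplies initial fractions with both proteins (B), polymerase only (A), dCas9 only (C) and neither (N). Separate controls supply spontaneous loss probabilities for polymerase (r) and each guide's dCas9 complex (d). After chasing, U is the fraction with polymerase over 60 base pairs upstream of the target, and F is the fraction bare or with polymerase downstream.

c = 1 − U/[(A + B)(1 − r)]

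q = c(1 − r) + r

Read-through = (F − N − Bqd − Aq − Cd)/[Bc(1 − r)(1 − d)]

If the linker raises read-through, we will relocate the label and retest.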